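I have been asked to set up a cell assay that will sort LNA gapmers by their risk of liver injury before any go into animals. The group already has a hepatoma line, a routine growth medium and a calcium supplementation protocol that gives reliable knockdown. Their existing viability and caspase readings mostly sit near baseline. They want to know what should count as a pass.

Readings near baseline can arise in two ways: the oligo is harmless, or the cells can survive the harm it does. Hepatoma cells draw much of their ATP from glycolysis, so routine medium can cushion them against mitochondrial injury. Good knockdown cannot tell me which explanation holds.

My first job, then, is to take the glucose away. I will supplement glucose-free DMEM with galactose at 10 mM, FBS at 10% and CaCl₂ at an added 9 mM, keeping a glucose version for comparison. I need a dilution series topping out at 2–3 µM and a pilot covering two to five days. Because galactose alters growth, each medium needs its own oligo-free baseline.

I will choose the exposure and thresholds that best distinguish known hepatotoxic oligos from tolerated ones. A pass will mean no concentration-dependent viability loss or caspase rise in galactose, in a run with healthy untreated cells and clearly separated controls. Predictive accuracy is unestablished, so I must calibrate against animal outcomes. Even then, I could miss immune effects and mouse-specific off-targets.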